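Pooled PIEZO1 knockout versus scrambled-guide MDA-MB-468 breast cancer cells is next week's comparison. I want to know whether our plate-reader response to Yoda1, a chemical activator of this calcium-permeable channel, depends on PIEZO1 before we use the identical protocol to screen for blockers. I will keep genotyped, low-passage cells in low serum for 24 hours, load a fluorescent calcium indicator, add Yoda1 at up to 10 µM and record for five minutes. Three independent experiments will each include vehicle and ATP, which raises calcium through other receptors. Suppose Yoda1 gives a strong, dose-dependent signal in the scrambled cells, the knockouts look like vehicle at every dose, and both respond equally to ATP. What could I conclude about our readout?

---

A knockout pool is a mixture whose proportions can shift as it grows, so unedited cells or those with in-frame repairs could gain ground after genotyping. That would restore some Yoda1 response, however, and we are supposing that the knockouts look like vehicle at every dose. Any remaining functional cells are evidently too few to affect our reading.

The cells also have time to adjust to losing PIEZO1, and then to a day in low serum. They might attach less well, load less dye or hold less calcium in their stores, any of which could flatten a signal indirectly. Yet those changes should also weaken the ATP response, which is equal in both populations. ATP largely releases stored calcium, so it does not test every entry route, but a general defect that erased a strong Yoda1 signal while sparing ATP entirely is implausible. Low serum might alter PIEZO1 abundance too, but the screen will use the same conditions, so we are testing the state that matters.

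During the five minutes of recording, dye can leak or bleach, and the addition itself can stir the liquid enough to stimulate a mechanosensitive channel. Vehicle wells share all of this. Yoda1 is poorly soluble, and at the top dose we might wonder about precipitate or membrane damage, but either should show up in the knockouts as well. Calcium entering through PIEZO1 may then recruit other channels or store release, so some of the fluorescence could be downstream amplification. That part would still require PIEZO1 to start it, which is exactly the dependence we are asking about.

None of these possibilities undermines the comparison. With that result across three independent experiments, we could conclude with high confidence that the Yoda1 calcium response in these MDA-MB-468 cells depends on PIEZO1, at doses up to 10 µM under this protocol. We should run it as planned and, given that outcome, take the same readout into the blocker screen.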